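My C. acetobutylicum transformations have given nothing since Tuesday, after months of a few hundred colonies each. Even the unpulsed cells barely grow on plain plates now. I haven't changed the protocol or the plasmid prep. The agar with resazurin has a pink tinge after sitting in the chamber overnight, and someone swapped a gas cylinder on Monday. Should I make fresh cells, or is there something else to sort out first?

Sort out the chamber first, because pink resazurin and poor unpulsed growth point to oxygen, which would spoil fresh cells too. Check these in order:

- Monday's cylinder may be the wrong gas. Confirm it is your usual mix, typically about 5% hydrogen, since the catalyst needs hydrogen to remove oxygen.
- The swap may have left a leak or closed valve. Check the flow, test fittings with soapy water, then purge the line and chamber.
- The catalyst may be damp or spent. Regenerate it as the manufacturer directs, or replace it.

Once resazurin agar stays colourless overnight, restart from spores or frozen stock on fresh plates reduced for 24 to 48 hours. Replace exposed buffers too, and make cells when growth is normal. Meanwhile, keep important cultures in an anaerobic jar.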